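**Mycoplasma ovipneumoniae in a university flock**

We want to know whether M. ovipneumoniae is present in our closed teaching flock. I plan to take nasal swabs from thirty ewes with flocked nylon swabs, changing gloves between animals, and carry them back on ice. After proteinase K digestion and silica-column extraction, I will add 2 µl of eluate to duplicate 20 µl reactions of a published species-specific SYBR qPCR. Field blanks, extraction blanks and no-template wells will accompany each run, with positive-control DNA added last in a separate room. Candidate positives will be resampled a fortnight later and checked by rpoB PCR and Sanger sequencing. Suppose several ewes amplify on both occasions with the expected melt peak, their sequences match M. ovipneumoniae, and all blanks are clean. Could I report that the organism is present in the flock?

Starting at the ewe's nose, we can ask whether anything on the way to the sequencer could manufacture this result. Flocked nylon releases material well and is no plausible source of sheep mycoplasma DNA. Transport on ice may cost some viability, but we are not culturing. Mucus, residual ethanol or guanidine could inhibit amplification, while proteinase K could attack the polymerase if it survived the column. We cannot assume that the column removes every inhibitor, so could inhibition change our answer? It weakens or erases signal, which would matter if we were declaring the flock free, estimating prevalence or measuring loads. Here the claim rests on several ewes that amplify twice and give sequences matching M. ovipneumoniae. An inhibitor cannot create that sequence, so at worst there are more carriers than we find.

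The same fact deals with primer dimers and related mycoplasmas, which might light up SYBR but would not yield the matching rpoB sequence. Stray control DNA could match, but it is added last in another room and would have to reach the same ewes' samples a fortnight apart while missing every blank. Transfer between ewes would itself require the organism to be in the flock.

I would go ahead as planned and, with those results, report that M. ovipneumoniae is present.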